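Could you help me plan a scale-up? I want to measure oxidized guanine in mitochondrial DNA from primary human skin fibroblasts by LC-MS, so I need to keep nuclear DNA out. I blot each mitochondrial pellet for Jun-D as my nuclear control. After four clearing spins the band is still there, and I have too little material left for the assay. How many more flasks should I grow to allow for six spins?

Hold off on the flasks, because you may already be spinning more than necessary. Jun-D occurs inside the mitochondria of some human cells, and primary fibroblasts are plausible candidates. Further spins would then cost you mitochondria without clearing the band. Let histone H3 decide instead.

1. Make a pilot preparation with one spin at 720 × g for 7 minutes. Collect the top 70% of the supernatant and centrifuge it at 10,000 × g for 12 minutes.
2. Blot equal amounts, 15–20 µg, of nuclear, mitochondrial and cytosolic protein for H3, VDAC1 and tubulin. Require an intense nuclear H3 band.
3. Pass the pellet if it is rich in VDAC1, low in tubulin and essentially free of H3 on a long exposure. Remaining Jun-D is no reason to fail it.
4. Add a clearing spin, or homogenize more gently, only if H3 is obvious.

Then divide the DNA your assay needs by the yield per flask from the passing protocol. Because your readout is DNA, also check the extract by qPCR for a single-copy nuclear gene.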